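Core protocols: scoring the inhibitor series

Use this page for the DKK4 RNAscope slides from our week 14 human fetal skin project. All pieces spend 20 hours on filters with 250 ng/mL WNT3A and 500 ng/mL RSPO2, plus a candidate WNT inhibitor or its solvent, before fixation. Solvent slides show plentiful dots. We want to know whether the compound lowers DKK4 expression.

DKK4 is expected to be undetectable in uncultured human fetal skin. These pieces received WNT3A and RSPO2, which induce it, so score them normally.

1. Check the standard control probes and morphology, because damaged tissue can mimic inhibition.
2. Count dots per cell in matched regions with labels hidden and settings fixed, to avoid bias.
3. Compare inhibitor with solvent within each donor, since baselines vary.
4. Read a consistent decrease as reduced DKK4 expression under stimulation. The solvent slides already show that the probe works.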